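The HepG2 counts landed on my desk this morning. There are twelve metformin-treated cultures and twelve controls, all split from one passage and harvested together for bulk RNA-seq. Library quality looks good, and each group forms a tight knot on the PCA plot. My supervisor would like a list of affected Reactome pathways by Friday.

My habit would be GSEA with phenotype permutation, but cultures this alike can make it report pathways that have no excess of changed genes. Count variance is μ + αμ², and when the dispersion α is small, the same fold change earns a much higher score in an abundant gene. A handful of those can lift a whole set. Mixing the labels destroys their scores, leaving a null that is too easy to beat. Having twelve replicates won't rescue me.

First I need edgeR dispersions from the raw counts. Around 0.01 or below I should expect trouble, and near 0.3 hardly any. Cell lines often fall in between, so I can't decide from the material alone.

Next comes the deciding plot. I'll normalize by median of ratios, compute each gene's signal-to-noise ratio as (μ1 − μ2)/(σ1 + σ2) from the group means and standard deviations, sort by mean count, and draw boxplots in bins of 1,000 genes. Widening below a few tens of reads is normal. Widening that carries on up the range is the bias.

If I see it, I'll give preranked GSEA every expressed gene, ordered by signed score, and permute gene sets. I must select the classic, unweighted statistic so that huge scores count only through their ranks. If the spread is level and most dispersions exceed 0.1, I can keep phenotype permutation.

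Afterward I'll read the leading edge of each hit to see whether it hangs on a few high-count genes. I'll also run random sets of matching sizes, and almost none should reach FDR < 0.05.

Those random sets can't expose correlation within real pathways, which inflates significance under gene-set permutation. It isn't settled which scheme controls errors better overall, so Friday's table will include results from camera, which allows for that correlation.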